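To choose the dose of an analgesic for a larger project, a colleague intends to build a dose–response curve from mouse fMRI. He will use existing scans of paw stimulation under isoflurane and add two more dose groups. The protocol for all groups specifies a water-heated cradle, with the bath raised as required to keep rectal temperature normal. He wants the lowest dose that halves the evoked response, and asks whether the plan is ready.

The chosen dose depends on what the evoked response represents. These cradles can expose the belly to a surface at 45 °C or above despite a normal rectal record. Sustained heat can mask brief pain elsewhere, so the curve might be distorted, although this has not been demonstrated for cradle heating.

Before adding groups, he should reproduce the original settings in a few mice. Once rectal temperature is steady, he should read several belly–floor points directly above the pipes, using thin fiber-optic probes calibrated within the magnet. If all lie within 2 °C of rectal temperature, he can continue. If they are higher but below about 40 °C, he should warm the surroundings, lower the bath and repeat.

Any point near 40 °C or above means moving to a grid in a chamber with separately heated floor and shell, 36.0 °C air, and rectal, back and belly temperatures of 36.3 ± 0.5 °C. In that event, he should report the older scans as possibly confounded and choose the dose from a full curve collected in the chamber.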